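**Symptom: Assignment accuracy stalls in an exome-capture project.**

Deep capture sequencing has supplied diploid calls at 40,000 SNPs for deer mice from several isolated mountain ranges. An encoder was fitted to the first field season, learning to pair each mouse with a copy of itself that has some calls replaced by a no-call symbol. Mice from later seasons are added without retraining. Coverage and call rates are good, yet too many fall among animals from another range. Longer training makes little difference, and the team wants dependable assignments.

**Likely cause:** The training copies differ only by masking. Every visible genotype is still correct, which may allow the encoder to identify a mouse without learning what it shares with its population. Although this mechanism is unconfirmed, masking alone can multiply errors on new individuals roughly fourfold. Increasing the no-call fraction is unlikely to repair that.

**Remedy:** Rely chiefly on unflagged allele flips.

1. Give every view in every batch its own flip rate, sampled uniformly from 0 to 0.99. Keep this range even though it is biologically implausible.
2. Select markers at that rate. Turn selected homozygotes into heterozygotes, and selected heterozygotes into either homozygote with equal probability.
3. Insert no-calls afterward, using a separate rate from the same range.
4. One-hot encode the three genotypes and the no-call state, then retrain.

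**Verification:** Compare the old and new training schemes across several seeds, labeling later-season mice by their three closest first-season neighbors. Regard a gap of about one percentage point as unsettled. The gain is not well established for weakly differentiated populations.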